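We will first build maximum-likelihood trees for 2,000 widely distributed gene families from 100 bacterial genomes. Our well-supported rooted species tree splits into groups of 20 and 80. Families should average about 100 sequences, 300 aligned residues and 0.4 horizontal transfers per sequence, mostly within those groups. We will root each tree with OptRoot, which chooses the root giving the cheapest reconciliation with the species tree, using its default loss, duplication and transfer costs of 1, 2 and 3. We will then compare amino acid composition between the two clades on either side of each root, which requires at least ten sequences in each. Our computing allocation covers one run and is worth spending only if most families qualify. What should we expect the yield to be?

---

A 20 to 80 species split suggests that most families should clear ten sequences per side, but only if the inferred root lands near the true one. What makes reconciliation find that root? It works best when descent is mostly vertical, so that a wrong root forces extra events onto an otherwise matching tree. Here, 0.4 transfers per sequence means about forty per family, costing around 120 before any losses.

Does keeping transfers within the groups protect the answer? It helps preserve the branch separating them, but the program must still prefer that branch. With a root inside the larger group, the whole smaller group can be explained by one transfer costing 3. Other nodes along the path may add cost, but where transfers have already scrambled them, reversing their direction can be nearly free and may save losses. The true root's advantage can therefore vanish, and branch lengths do nothing to restore it.

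Where would a misplaced root fall? An unrooted tree of 100 sequences has 197 branches, of which 100 lead to single tips. For ordinary tree shapes, only about fifteen to twenty have ten sequences on both sides. Roots will not be random, but roughly nine in ten candidate positions fail, and a transferred tip or small clade can be cheap to place outside everything else.

Would 300 residues rescue things? That is modest information for resolving 97 internal branches, and mistaken branches resemble further transfers. Uneven gene loss worries me less, since a group of twenty must lose over half its members to fail.

My forecast is that fewer than half the families will qualify, possibly far fewer, because of lopsided roots. I am moderately confident of the shortfall, though not of its size. I would not commit the allocation as designed. First spend a small fraction rooting about fifty families with both OptRoot and minimal ancestor deviation, which uses branch lengths, and proceed only if the yield justifies it.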